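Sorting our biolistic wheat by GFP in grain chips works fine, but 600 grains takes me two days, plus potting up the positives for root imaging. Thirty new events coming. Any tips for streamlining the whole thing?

I'd stop chipping and score the seedling roots, since you need those anyway and bright endosperm can give a dark seedling, even with a constitutive promoter. Surface-sterilise whole grains and arrange them embryo down on damp germination paper in clear pouches or square plates. Chill for two to three days at 4 °C to even out germination, then stand them nearly upright in the dark at about 20 °C. After three or four days, score GFP and image the roots in place. Pot only the plants you need for seed or older roots.

Sow fewer, too. At 3:1, 16 grains give about 12 positives, enough for a first look at an event. Use 50 to 60 for segregation only in the events you keep, and sow extra where positives are scarce. An occasional event may give no fluorescent seedlings despite bright grain, so drop those and keep several that express well. Three staggered batches of ten events will stop roots outgrowing the plates before you reach them.

Photograph whole plates under a blue lamp with a matching emission filter, using a fixed exposure with the label and a wild-type seedling in the frame. Check the paper first, as some fluoresces strongly. Black paper or 1% agar avoids this.

Try the setup on one family with known fluorescent roots before switching. If you need to store sorted grain dry, test whether GFP shows in intact grain or through a small nick at the brush end, and use 48-well plates to avoid labelling tubes. Agreement with the roots varies by event, so first germinate about 30 bright grains and some dark ones from each event you plan to sort.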